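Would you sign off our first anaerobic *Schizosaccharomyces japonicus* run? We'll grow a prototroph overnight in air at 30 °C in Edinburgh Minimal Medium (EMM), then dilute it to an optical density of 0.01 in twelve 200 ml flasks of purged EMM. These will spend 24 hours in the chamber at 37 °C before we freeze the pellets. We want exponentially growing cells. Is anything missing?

The whole batch depends on conditions that you know only from other people's experience. When that experience is inconsistent, and the deciding variable hasn't been found, even faithful copying may miss whatever mattered.

That applies to EMM without oxygen. This yeast can reach roughly aerobic rates in it at 37 °C, with no added sterols, but not every laboratory reports growth. The evidence for failure is thin, and its cause is unknown. Your direct transfer could also conceal a failure, because lipids made in air permit a few divisions. You could freeze twelve small pellets of arrested cells and label them exponential.

Do a small trial first. Inside the chamber, grow a preculture in purged EMM to the end of exponential phase, then inoculate fresh EMM and measure lag, doubling time and plateau at 37 °C. Do the same in yeast extract with supplements (YES), and keep aerobic flasks of both. Include anaerobic *S. pombe*, which should stop growing. If EMM sustains your strain, scale up, keeping the preculture and timing the harvest from your curve. If your strain grows everywhere except anaerobic EMM, fill the twelve flasks with YES.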